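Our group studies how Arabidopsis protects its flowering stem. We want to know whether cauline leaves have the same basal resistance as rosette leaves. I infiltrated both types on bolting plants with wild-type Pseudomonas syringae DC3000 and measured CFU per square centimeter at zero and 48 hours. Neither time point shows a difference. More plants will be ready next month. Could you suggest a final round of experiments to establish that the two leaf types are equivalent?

The most useful change is to add an existing coronatine-deficient (cor−) strain. Wild-type DC3000 can reach equal numbers in tissues with unequal resistance, probably because coronatine stimulates jasmonate signaling and restrains salicylic acid defenses. Bypassing the stomata does not remove that activity, and more wild-type replicates will not reveal a difference that the bacterium has erased.

This reasoning comes from leaf age, where laboratories have had mixed results. Its extension to cauline leaves is plausible but needs the following test.

1. Take both leaf types from the same plants. Choose full-sized leaves without senescence, so that you are not also comparing dividing and mature tissue.
2. Run a pilot with cor− and its wild-type parent to estimate the effect and adjust replication. Designate cor− as the primary comparison.
3. Suspend each strain at OD600 0.0002 in 10 mM MgCl₂ and syringe-infiltrate separate leaves. Plate day-zero samples to confirm equal delivery.
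4. After 48 hours, harvest eight samples per leaf type and strain, each pooling four discs from separate leaves. Grind, dilute and plate them. Complete three independent experiments.
5. For each strain, calculate D = mean log₁₀ CFU/cm² in cauline leaves minus that in rosette leaves, with a confidence interval. Test the leaf type × strain interaction.
6. Spray separate plants with water or 50 µM benzothiadiazole, a salicylic acid analogue, and measure PR1 expression at 24 hours. This independently checks whether one leaf type responds more strongly.

If D departs from zero only with cor−, and the interaction supports that contrast, the leaf type with fewer bacteria has extra resistance that the wild type overcomes. That alone would not prove a salicylic acid mechanism. If both strains give narrow intervals around zero, you have much better grounds for reporting similar resistance under your conditions.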